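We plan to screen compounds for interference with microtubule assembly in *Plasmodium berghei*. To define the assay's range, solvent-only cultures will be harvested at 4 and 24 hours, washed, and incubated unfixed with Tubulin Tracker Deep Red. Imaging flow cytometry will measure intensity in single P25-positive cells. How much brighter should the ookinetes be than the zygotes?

Tubulin in mouse blood cells is the obvious concern, but the P25 gate excludes those cells. Less obviously, the assay assumes that two stages admit an external agent equally. When a covering restricts entry, the response is small however much target lies beneath. Thus an effective antibiotic can fail against biofilm in intact tubing implanted under a mouse's skin, probably because tissue plugs keep it out.

Here the agent is the dye, and the sheltered target is the ookinete's array of about 60 microtubules. Zygotes show a focus with direct staining, but intact 24-hour ookinetes can give little or no signal, owing to a barrier of unknown nature. The expected increase may therefore be a decrease. With healthy controls already dark, a compound that destroyed the array could be missed.

Findings vary among laboratories, so test this before screening. Divide a 24-hour control culture, expose one part to 250 µg/mL lysophosphatidylcholine for 2 minutes, and wash. Stain both parts at 1:2000 for 45 minutes at room temperature. If entry is limiting, treatment should reveal peripheral staining, though only in some cells. Even then, brightness cannot measure polymer across stages. Process compound and control samples together, report the fraction labeled, compare patterns among labeled cells, and confirm hits by fixed-cell immunofluorescence.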